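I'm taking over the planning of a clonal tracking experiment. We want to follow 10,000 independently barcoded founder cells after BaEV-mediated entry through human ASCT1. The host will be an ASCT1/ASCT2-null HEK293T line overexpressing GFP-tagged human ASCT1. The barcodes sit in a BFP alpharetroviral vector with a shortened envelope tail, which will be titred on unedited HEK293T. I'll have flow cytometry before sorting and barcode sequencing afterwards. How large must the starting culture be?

The usual approach is to calculate founders from the nominal MOI and add a margin, but that titre mainly measures ASCT2 entry. Our line admits BaEV hundreds of times less efficiently. Even MOI 3 should give only about one positive per thousand, leaving very few barcodes.

Why is entry so poor? The mechanism is unsettled. The GFP tag or HEK293T glycosylation might affect the size of the gap, and it isn't established for endogenous ASCT1. The same overexpressed receptor supports strong fusion, for unknown reasons, so a fusion assay can't reassure me. None of this changes my steps.

1. I'll confirm that the entry route matters. For barcoding alone I'd use VSV-G, which doesn't need ASCT2.

2. If we need BaEV, I'll apply one stock at MOI 0.1, 1 and 3 to target, parental and double-knockout cells, alongside mock and VSV-G controls. On day 3, I'll count at least 100,000 cells per sample.

3. I'll compare titres at unsaturated doses. If they're similar, I'll dose from the target's titre. If VSV-G is low too, I'll investigate cell health or a general block. If only BaEV is low, I'll continue, having measured the shortfall without explaining it.

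4. I'll spinoculate at MOI 3, at 1,200×g and 23 °C for 2 hours. That gains several-fold and leaves most of the gap. Background rises too, so I'll subtract the fraction in identically spun double knockouts.

5. I'll divide the required cells by the corrected fraction and by sort recovery. At 0.1% and 50%, collecting 10,000 means sorting 20 million. Cells that divide before sorting share barcodes, so this is a minimum. Scaling up is worth trying, though it isn't an established remedy.

6. I could sort a few, expand them and recheck reporter and receptor expression, but expansion adds no founders.

I'll commit the library only if the measured fraction fits our vector supply and sorter time.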